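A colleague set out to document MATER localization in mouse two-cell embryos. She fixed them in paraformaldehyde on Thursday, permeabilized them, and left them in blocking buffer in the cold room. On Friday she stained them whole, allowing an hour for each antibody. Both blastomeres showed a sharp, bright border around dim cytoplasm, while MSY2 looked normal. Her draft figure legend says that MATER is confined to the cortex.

Such borders can arise when paraformaldehyde-fixed cells wait overnight, whether in primary antibody or in buffer beforehand. Lattice proteins like MATER probably redistribute, while MSY2 changes little. Her overnight block therefore undermines the legend. She should fix fresh embryos and stain that same day, using one hour of primary at room temperature. Because findings vary among laboratories, she should also compare embryos held overnight, where a stronger border would indicate an artifact. Mild, graded apical enrichment may be real, but any cortical claim needs confirmation in sections.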